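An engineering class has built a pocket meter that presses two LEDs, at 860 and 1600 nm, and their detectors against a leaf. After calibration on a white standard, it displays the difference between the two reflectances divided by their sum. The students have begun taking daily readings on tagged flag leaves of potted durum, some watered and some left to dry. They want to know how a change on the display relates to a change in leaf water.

Reflectance depends on the tissue that light enters first, as well as on the water inside. Entering a durum flag leaf from below typically gives more reflectance at 860 nm and less at 1600 nm.

Call the upper reflectances A and B, and the lower ones A + a and B − b. Subtracting the upper display from the lower gives

Δ = 2(aB + bA)/[(A + B)(A + B + a − b)].

With a and b positive, Δ is positive. Dividing by the sum cancels a common brightness factor, but these opposite shifts reinforce each other. Reversing the meter overnight could therefore resemble rehydration. The term b probably arises from structure or dry matter, because the strong water bands at 1400 and 1900 nm are darker from above.

Measure Δ on the same leaves in wet and drying pots, and test whether it differs from zero and between groups, since potted plants may behave differently. Fitting PROSPECT for water thickness appears to avoid the bias, but needs a fuller spectrum. With two bands, mark one jaw "top", keep that orientation, and calibrate against (fresh mass − dry mass)/area.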